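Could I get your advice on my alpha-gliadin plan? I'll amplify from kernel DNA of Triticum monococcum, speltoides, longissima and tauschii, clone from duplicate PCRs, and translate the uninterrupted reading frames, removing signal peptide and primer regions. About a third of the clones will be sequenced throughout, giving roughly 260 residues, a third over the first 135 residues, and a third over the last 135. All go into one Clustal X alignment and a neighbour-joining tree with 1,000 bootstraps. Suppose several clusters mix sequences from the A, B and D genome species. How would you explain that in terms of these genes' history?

Mixed clusters would ordinarily suggest that alpha-gliadin duplications preceded the separation of the A, B and D genome lineages, with each species inheriting several old gene types. That interpretation requires the tree's distances to measure comparable things.

Here they do not. In a protein of roughly 260 residues, the first 135 and last 135 share only about ten positions. Distances between the two kinds of fragment therefore rest on almost nothing, or on a false alignment of unrelated glutamine-rich stretches. Excluding all gapped columns would reduce the entire dataset to that tiny overlap at best. Keeping them means that some distances describe the repetitive N-terminal region, others the C-terminal region, and others the whole protein, although these regions vary differently. With two thirds of the sequences partial, about two ninths of all pairs lack a meaningful distance. That is ample to rearrange a tree of close relatives. Fragments can group by the region sequenced, regardless of species, or be pulled together by chance identity in the overlap. Bootstrapping resamples the same alignment and can support a systematic artefact.

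The choice of neighbour-joining is a smaller concern. It generally recovers well-separated groups from sound distances. Likelihood methods handle missing residues better, but cannot supply the missing overlap or repair a misalignment.

The mixed clusters should therefore not yet be given a historical explanation, because unequal coverage could readily have produced them. Labelling each tip by the region sequenced will show whether clusters follow coverage. Separate trees should then be built for the first and last 135 residues, each including full-length sequences trimmed to match, alongside a tree of full-length sequences alone. Completing the partial clones would be better still. If sequences then group by genome, expansion or homogenisation within each lineage is the likely history. Only well-supported mixing that survives these comparisons would argue for ancestral duplications shared among the species.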